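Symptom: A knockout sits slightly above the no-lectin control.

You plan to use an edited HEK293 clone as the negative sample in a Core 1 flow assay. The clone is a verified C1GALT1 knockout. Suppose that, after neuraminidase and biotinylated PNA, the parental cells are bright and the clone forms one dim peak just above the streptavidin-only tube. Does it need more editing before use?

Interpretation: Dim PNA staining deserves suspicion when the disrupted gene is COSMC. Human HEK293 and SH-SY5Y cells keep some staining after losing that chaperone, and in HEK293 its homolog COSMC2 is responsible. Your clone, however, lacks C1GALT1, the enzyme that actually builds Core 1. Neither chaperone can produce the glycan without it, so the dim peak is background. Knocking out COSMC2 would gain you nothing.

The streptavidin-only tube is lower because it leaves out the lectin, and with it any background binding by the lectin. A single dim peak also gives no reason to reclone. That step is called for when a few cells are as bright as the parent, which suggests unedited cells in the culture.

Action: Keep neuraminidase treatment, PNA concentration, washes and detector settings the same across samples. Include parental cells in each run to show that the staining works. Set the negative gate on the PNA-stained C1GALT1 knockout and carry on with the clone as it is.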